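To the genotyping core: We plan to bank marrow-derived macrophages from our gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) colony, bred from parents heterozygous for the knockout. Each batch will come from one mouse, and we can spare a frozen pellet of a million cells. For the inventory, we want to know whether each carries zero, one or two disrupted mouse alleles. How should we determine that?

Reply: These cells carry a gene that is meant to be off outside the gut, and such assumptions can mislead whenever a result depends on activity being absent. People told to stop aiming in a reaching task, for example, probably still aim a little, inflating estimates of unconscious learning. These macrophages do express human CFTR, so testing whether they need the channel would require transgene-free donors and expression assays for both species.

Your inventory, though, asks only which alleles are present, and no amount of human RNA or protein changes that. Send the pellets as they are. We will extract genomic DNA and run the strain's standard PCR for the wild-type and disrupted mouse alleles, with the usual known genotypes and water blank, and report each batch as wild type, heterozygous or homozygous.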